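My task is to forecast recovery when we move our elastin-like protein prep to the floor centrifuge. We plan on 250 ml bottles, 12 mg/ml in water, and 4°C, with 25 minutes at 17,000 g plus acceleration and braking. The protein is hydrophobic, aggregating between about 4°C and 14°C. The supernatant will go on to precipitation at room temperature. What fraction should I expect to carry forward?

I'm changing the equipment for a separation run right where the product begins leaving solution. In that region recovery isn't a fixed solubility. It falls with time under force, probably because early aggregates keep settling, and any warming could make more of them.

Our long run and slow braking give that process plenty of opportunity, so promising full recovery would overstate the batch. On the other hand, particles have farther to travel in bottles. I can't calculate the balance for this rotor.

What I have is a rough laboratory-scale guide from one construct: such a protein stays mostly in the supernatant, losing about a sixth at 2 minutes and a third at 30. I'll provisionally forecast two thirds, and test it in the actual bottles at 2, 10 and 25 minutes, recording ramp times and final sample temperature. Gels of both fractions, corrected for volume, should show whether shorter runs save protein. I'll pick the shortest that still clears contaminants. Urea waits until I've tried that, since 4 M could abolish our room-temperature precipitation altogether.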